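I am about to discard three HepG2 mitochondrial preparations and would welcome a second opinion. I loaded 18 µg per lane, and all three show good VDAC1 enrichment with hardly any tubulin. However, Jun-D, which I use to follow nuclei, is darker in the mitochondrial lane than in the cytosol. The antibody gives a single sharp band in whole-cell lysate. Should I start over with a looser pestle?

Keep them for now. Jun-D, like c-Jun, also localizes to mitochondria in HepG2, so clean preparations can give this pattern. A sharp lysate band says nothing about where a protein lives. Rerun equal amounts of each fraction and probe for histone H3, buying the antibody if necessary. Provided H3 is strong in the nuclear lane, accept every preparation whose mitochondrial lane is blank or nearly so on a long exposure, regardless of Jun-D. Gentler homogenization or another low-speed spin is warranted only where H3 clearly shows up.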